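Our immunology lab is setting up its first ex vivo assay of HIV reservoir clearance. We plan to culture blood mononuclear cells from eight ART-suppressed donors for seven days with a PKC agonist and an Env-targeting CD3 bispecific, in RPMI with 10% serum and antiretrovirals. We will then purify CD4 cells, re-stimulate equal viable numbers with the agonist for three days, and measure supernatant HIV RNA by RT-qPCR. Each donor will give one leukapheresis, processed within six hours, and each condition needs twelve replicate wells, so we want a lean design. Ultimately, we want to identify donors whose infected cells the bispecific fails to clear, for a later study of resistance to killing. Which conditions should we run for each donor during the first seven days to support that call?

The leanest comparison is agonist with and without the bispecific, calling failure when the final RNA does not fall. Several things besides failed killing could distort that result.

CD3 engagement can itself change activation, survival and later inducibility. An otherwise matched CD3 bispecific against an irrelevant antigen is therefore a better comparator than agonist alone, although it cannot mimic target-driven activation. Plating equal viable CD4 numbers corrects for cell loss, but not for altered responsiveness.

The agonist poses another problem. Prolonged exposure can downregulate PKC, and reactivated cells may die without help. Either could leave little signal on re-stimulation, making an effective bispecific look inactive. A culture spared the first stimulation would reveal that loss. Antiretrovirals deal with viral spread, while a bispecific-only arm asks whether the agonist is necessary, which our call does not require.

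Sampling may be the tighter limit. Assuming a million CD4 cells per well and one inducible cell per million, twelve wells contain twelve events. The log ratio between two such arms has a standard error of √(1/12 + 1/12) = 0.41, giving 95% limits of exp(1.96 × 0.41), about 2.2-fold either way. We could miss a halving. Ten times as many events would resolve it, so adequacy must be judged donor by donor, and extra arms would consume cells we may need.

We should run three conditions, all with antiretrovirals: vehicle, agonist plus control bispecific, and agonist plus Env bispecific. As one precaution, we measure supernatant RNA during the first week to confirm induction over vehicle, since cells that stay latent offer no target. As the other, we call failure only when the control-bispecific arm retains a solid re-stimulation signal and the confidence interval excludes a preset reduction, such as 50%.

We can be fairly confident in this comparison, but should expect some indeterminate donors. Even clear failures will only be candidates for resistance, since weak effectors or poor Env recognition could look the same.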